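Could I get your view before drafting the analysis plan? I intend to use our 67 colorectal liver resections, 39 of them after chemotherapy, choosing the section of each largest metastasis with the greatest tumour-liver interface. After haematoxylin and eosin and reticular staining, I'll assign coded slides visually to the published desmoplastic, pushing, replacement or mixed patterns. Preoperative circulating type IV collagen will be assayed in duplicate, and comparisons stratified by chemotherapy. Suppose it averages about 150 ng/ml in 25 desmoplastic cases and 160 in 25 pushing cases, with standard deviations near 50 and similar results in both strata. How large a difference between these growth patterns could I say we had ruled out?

I'll start with the arithmetic. The standard error of the difference is 50 times the square root of 2/25, about 14 ng/ml. With pushing cases 10 ng/ml higher, the 95% interval runs from about −18 to +38.

If that later proved falsely reassuring, with good duplicates and agreeing strata, where would I look? I'd suspect the pattern labels, because coding slides prevents knowledge of the collagen result from influencing me but doesn't prevent mistakes. Could the groups mostly reflect my eye? To shrink a true difference of 50 to an expected 10, about 40% of each group would have to belong in the other. That seems implausible when the distinction is a fibrous rim separating tumour from liver, supported by reticular staining and published criteria. Swapping 10% would shrink a difference by only a fifth, softening the limits without changing the broad conclusion.

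I'd also wonder whether one section represents the patient, since circulating collagen reflects all lesions. Patterns can vary, but choosing the greatest interface of the largest metastasis and keeping mixed cases separate should limit this to modest dilution. It mainly defines what I am comparing, namely the patterns as classified on that section.

So I'd say that, at 95% confidence, the data rule out a pushing mean more than about 40 ng/ml above the desmoplastic mean, or more than about 20 below it. I'd report the chemotherapy-adjusted interval, which should be similar. Differences up to roughly a quarter of the mean remain possible, so I wouldn't claim the levels are identical.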